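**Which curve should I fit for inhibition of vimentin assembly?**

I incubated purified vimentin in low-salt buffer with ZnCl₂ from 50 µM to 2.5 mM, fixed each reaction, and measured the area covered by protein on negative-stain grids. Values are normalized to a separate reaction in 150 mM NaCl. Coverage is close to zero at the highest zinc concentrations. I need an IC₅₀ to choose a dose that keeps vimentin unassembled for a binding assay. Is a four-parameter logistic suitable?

**Best answer:** Hold off on fitting, because your emptiest grids may come from heavily assembled samples. Zinc can gather vimentin into thick bundles that scarcely appear after negative staining, even with fixation. An IC₅₀ based on coverage could lead you to put bundles into your binding assay.

Repeat the series directly on slides. For each dose, combine 5 µL of 10 µM vimentin (5 mM PIPES, pH 7.0, 0.1 mM DTT) with 5 µL of ZnCl₂ at double the final concentration. Leave it under a coverslip for about 15 minutes at room temperature, keeping it moist. Without rinsing, survey large areas by differential interference contrast. Use protein-free blanks and FITC-labelled vimentin to distinguish protein fibres from precipitate. Your NaCl reference still belongs on grids.

For numbers, centrifuge matching reactions at 100,000 × g for 30 minutes and calculate pellet / (pellet + supernatant) from equivalently loaded gel lanes. Bundling is less well documented at lower doses, so find your own threshold. Choose a condition that leaves the protein in the supernatant, starting with zinc-free low-salt buffer.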